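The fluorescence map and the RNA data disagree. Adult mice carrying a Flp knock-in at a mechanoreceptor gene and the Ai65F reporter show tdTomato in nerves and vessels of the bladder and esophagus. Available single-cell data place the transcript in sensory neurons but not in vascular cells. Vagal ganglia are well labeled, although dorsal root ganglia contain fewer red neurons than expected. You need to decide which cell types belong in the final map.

Most people first stain with anti-DsRed and, when the vessels stain, conclude that they expressed the gene during development. However, Ai65F can make authentic tdTomato without Flp in bladder, gut and tracheal vessels. The antibody detects it just as well, so regard these vessels as probable background and proceed as follows.

1. Obtain mice carrying only the reporter and image every organ you intend to describe. This is the decisive check, and it must include bladder and esophagus because background varies by organ. Keep copy number, staining and exposure the same if you can.

2. Ask whether each cell type loses its label without Flp. Nerves and adjacent vessels may give different answers.

3. Leave out whatever persists, and explain why in the report. Restore it only if an independent method, such as in situ hybridization, detects the gene there.

4. Entertain a developmental explanation only for labeling that disappears. Lack of adult RNA fits leak as readily as past expression.

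5. Address the ganglia separately by applying an agonist or probing for transcript in both red and dark cells. Divide the double-positive count by the red count for predictive value, and by the assay-positive count for sensitivity. Red cells can be mostly correct even when most expressing cells are dark, and good vagal coverage does not guarantee spinal coverage.

6. For poorly labeled ganglia, confirm functional results in intact tissue, since culture can alter responses. Then try another reporter. If it is just as sparse, suspect the driver. Two driver copies might improve capture, but that has not been established.

The vascular pattern is supported only by qualitative work from one laboratory and remains unexplained. Do not assume it applies to other reporters, and follow up your vessels as driver-dependent if matched controls lack it.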